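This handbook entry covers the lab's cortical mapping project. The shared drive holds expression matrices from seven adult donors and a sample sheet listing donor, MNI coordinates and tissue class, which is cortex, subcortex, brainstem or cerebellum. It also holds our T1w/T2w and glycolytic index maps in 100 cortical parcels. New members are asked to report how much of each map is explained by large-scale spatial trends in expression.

1. Load all four tissue classes. This choice matters most, because cortex alone is rather homogeneous, and contrasts with other structures can sharpen the gradients found within it.
2. Adjust for donor across classes together, since adjusting within each class would wipe out those contrasts.
3. Fit partial least squares of expression against standardized (|x|, y, z). Folding x pools the hemispheres. Do not substitute PCA, which ignores position and has no established benefit from the extra structures.
4. Cross-validate the component count to avoid fitting noise, then refit and score every sample.
5. Extract the cortical scores now that the weights are fixed. Interpolate them and average within our 100 parcels so that they align with the targets.
6. Regress each map on all scores at once, because it may follow several directions. Include spin tests and a coordinates-only model, since smoothness alone produces agreement.
7. Report a bootstrapped R² difference against cortex-only training. The benefit of whole-brain training is not widely confirmed, so we measure it each time.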